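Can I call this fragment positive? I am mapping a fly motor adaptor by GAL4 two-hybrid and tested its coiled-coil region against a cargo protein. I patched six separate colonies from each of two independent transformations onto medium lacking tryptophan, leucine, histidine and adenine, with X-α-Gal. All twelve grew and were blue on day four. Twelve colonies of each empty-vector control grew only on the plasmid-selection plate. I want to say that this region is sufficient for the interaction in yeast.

Colonies carrying the same two plasmids do not always respond alike, and a real interaction can turn on the reporters in as few as 5–20% of them. That matters when a handful of colonies gives nothing, or when pooled cells grow erratically, because the sample may simply have missed the responders. Those cases call for scoring 50–100 colonies individually.

Your colonies were patched separately and all twelve responded, so there is no missed minority to look for. Both empty-vector controls were viable and left the reporters off, which argues against either fusion activating them alone. The result also recurred in an independent transformation. A few colonies are enough under these conditions.

Go ahead and call the fragment positive. Report 12/12 for the pair and 0/12 for each control, along with the medium and the scoring day. Your proposed wording is appropriate, since it claims sufficiency in yeast. Just avoid describing the binding as tight on this basis, because the share of colonies that respond does not measure affinity.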